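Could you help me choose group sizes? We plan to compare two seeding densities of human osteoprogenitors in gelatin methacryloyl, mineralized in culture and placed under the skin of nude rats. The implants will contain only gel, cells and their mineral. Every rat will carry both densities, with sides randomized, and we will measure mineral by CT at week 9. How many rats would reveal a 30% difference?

Variation between animals is the usual concern, but your paired design largely handles it. I am more troubled by the nine unobserved weeks. When a product is removed faster than it is replaced, groups that once differed can both end near zero. In bacteria that make the brown pigment pyomelanin, the precursor can almost vanish while the culture is still darkening, probably through oxidation, so late analysis misses it.

Your mineral could be similarly short-lived. If so, no number of rats would rescue the comparison, and you might decide that seeding density is irrelevant.

In mice, limited evidence indicates that such gels, without an osteoinductive factor, show mineral in weeks 1–3 and lose it after about week 5. For rats this is only a suspicion, so scan a small pilot at implantation and weekly through week 5. Choose an endpoint before mineral falls substantially, provisionally week 3, and calculate group size from the spread of paired differences then. If you need week 9, add BMP-2 to both groups at implantation and pilot that version instead.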